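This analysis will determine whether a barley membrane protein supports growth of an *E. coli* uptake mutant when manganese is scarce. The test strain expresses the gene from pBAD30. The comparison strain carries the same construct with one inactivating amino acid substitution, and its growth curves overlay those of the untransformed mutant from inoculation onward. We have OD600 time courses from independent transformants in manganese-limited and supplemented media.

Compare the two strains directly, reporting growth rate and yield with uncertainty across transformants. False rescue can arise when an empty vector harms its host, for example by promoting prophage lysis, and cloning any insert relieves the harm. Here both plasmids have an occupied cloning site, and the comparison strain grows like the untransformed host, so that explanation does not apply. We will conclude complementation if the intact gene gives an advantage specifically under manganese limitation. A claim of transport will await uptake measurements.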